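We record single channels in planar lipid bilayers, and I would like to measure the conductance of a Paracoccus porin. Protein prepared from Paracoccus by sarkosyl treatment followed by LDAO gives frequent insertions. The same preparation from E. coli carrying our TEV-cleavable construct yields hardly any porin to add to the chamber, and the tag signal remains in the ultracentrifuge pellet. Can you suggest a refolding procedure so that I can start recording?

Hold off on refolding, because your porin may already be folded. In E. coli preparations, sarkosyl can render a porin unextractable despite working in its original host. Put fresh total membranes directly into 5% Elugent or 1% SB3-14, alongside pretreated controls, and blot equal shares of every fraction, washes included. Support for this explanation is limited, so those controls matter. If skipping sarkosyl releases the protein, purify that extract for recording. Confirm cleavage before choosing the detergent, as SB3-14 can disable TEV whereas Elugent can preserve its activity.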